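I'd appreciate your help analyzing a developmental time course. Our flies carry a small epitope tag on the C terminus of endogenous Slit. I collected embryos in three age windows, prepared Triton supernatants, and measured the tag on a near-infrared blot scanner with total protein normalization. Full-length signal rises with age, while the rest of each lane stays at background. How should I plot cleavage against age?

Don't plot it yet. No scanner detects unextracted protein, so blank regions cannot quantify cleavage. Laboratories disagree, without a known cause: the C-terminal fragment can be plain around 80 kDa without collagenase, or elusive until digestion brings it out around 40 kDa. Test your line at every age. Inspect both sizes, allowing for the tag, and use your second channel for the N-terminal fragment. Then blot dissociation medium and hot SDS extracts of insoluble pellets. Compare collagenase-treated and untreated cells for matrix retention before concluding that Slit is uncut or its fragment degraded.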